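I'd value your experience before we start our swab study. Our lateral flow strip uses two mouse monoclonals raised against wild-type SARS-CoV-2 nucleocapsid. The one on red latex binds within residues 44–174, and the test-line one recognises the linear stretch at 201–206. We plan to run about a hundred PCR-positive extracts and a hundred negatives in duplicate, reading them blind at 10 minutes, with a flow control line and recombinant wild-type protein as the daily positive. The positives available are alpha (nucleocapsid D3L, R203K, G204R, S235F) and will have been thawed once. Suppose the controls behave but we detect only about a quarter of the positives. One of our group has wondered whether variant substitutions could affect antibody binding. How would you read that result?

Let me line the substitutions up against the antibodies. D3L and S235F fall outside both sites, so the latex antibody should be fine. But R203K and G204R sit in the middle of the six residues that the test-line antibody reads. Arginine to lysine might be tolerated, but replacing tiny glycine with bulky, charged arginine could easily wreck binding, and a sandwich needs both antibodies.

Would the controls warn us? No, because the flow line only shows that the strip ran, and the daily positive has the wild-type sequence. One thaw should do little to nucleocapsid. Low viral loads could cost us some positives, though losing three quarters would need an unusually weak panel. The ones we detect may simply contain enough antigen to overcome poor binding.

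I'd titrate recombinant alpha and wild-type protein side by side before using the swabs, expecting a much worse detection limit for alpha. My reading is that the test-line antibody largely misses alpha, and we should replace it with one against a conserved, non-competing site.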